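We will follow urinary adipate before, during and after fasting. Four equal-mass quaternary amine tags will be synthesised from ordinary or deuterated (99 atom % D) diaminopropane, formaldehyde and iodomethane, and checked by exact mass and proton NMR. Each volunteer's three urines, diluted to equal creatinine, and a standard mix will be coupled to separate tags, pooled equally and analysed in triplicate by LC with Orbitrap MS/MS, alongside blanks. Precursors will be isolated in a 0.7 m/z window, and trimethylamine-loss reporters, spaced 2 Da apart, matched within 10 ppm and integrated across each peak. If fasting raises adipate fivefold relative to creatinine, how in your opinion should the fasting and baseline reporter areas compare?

The fasting reporter area should be about five times the baseline area, since creatinine matching and equal pooling preserve that ratio.

Signal leaking between channels would compress it, but little can leak here. At 99 atom % D, the main impurity carries one fewer deuterium. Even for doubly tagged, doubly charged adipate, that precursor lies 0.5 m/z away, outside the ±0.35 window. Reaching a neighbouring reporter 2 Da away would require two missing deuteriums, which is rare and shifts the precursor further still. The reporters also retain the adipate skeleton, so a urinary interferent would have to co-elute, be co-isolated and match within 10 ppm. Integrating whole peaks accommodates small deuterium retention shifts.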